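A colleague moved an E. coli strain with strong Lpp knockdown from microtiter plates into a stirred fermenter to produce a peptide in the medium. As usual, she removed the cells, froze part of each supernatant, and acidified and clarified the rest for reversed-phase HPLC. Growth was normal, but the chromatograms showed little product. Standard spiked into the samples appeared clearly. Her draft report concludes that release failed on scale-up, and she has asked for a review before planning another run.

Most people would first spike the sample, as she did, and take the peak as proof that the assay works. It proves only that free peptide survives preparation. With strong Lpp knockdown, fermenter cultures shed outer membrane vesicles that probably hold the product through acid treatment, and nearly all of it can go undetected. Her plate results do not settle the matter either, possibly because extra magnesium and calcium in fermenter medium stabilize vesicles.

The conclusion should wait until she has examined the frozen portions. She should heat them, unfiltered, in SDS sample buffer and separate several dilutions on a Tricine gel, including a purified peptide series and a preinduction control. After Coomassie staining, she should quantify the intact band within the standards' linear range. Its mass in micrograms, divided by the microliters of original supernatant in the lane, is the titer in g/L.

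If a clear band accompanies a negligible peak, she should report the gel estimate, using an immunoblot if identity is doubtful. Enclosure remains an inference, but HPLC is acceptable only once it agrees with the gel across early, middle and late fermenter samples.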